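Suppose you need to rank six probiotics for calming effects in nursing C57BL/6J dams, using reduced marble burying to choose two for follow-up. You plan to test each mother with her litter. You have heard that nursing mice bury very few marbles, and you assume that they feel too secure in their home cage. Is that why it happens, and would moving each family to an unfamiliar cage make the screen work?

A fresh cage is the first fix most people try, but burying stays at about one marble in 20. The cause is the presence of the pups: taking them away raises burying in both familiar and unfamiliar cages. With litters present, useful and useless probiotics would all score near zero, and your ranking would be mostly noise.

Check your setup with five to eight untreated dams with pups and a similar number without. To test a dam alone, place her on 5 cm of sawdust and keep her litter warm in another room. Add 20 marbles after 30 minutes, and count those at least two-thirds covered 20 minutes later.

Do not eliminate candidates in virgin females to save litters. Repeated low-dose citalopram lowers burying in separated dams without a detectable effect in virgins, and probiotics might show a similar mismatch.

If accompanied dams bury zero to two marbles and separated dams clearly more, screen all six products without pups. Rank them against equally separated vehicle controls, and advance the two that most convincingly reduce burying during pup separation.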